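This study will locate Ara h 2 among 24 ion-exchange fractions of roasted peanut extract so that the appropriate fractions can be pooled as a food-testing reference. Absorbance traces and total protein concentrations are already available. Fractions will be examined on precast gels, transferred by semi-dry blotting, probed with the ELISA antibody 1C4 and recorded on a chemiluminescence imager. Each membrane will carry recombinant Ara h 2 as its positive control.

**Primary readout.** Fractions will be classified only from reduced aliquots, heated at 95 °C for 10 minutes in SDS sample buffer with a final 75 mM DTT. Preserving disulfides might seem prudent for an ELISA antibody, but 1C4 can then overlook the roasted peanut protein altogether while still detecting the recombinant. Good fractions would be discarded on an apparently valid run.

**Verification.** Support for this choice is qualitative, and the mechanism is unknown. Before screening, we will therefore run 2 µg of a candidate fraction with and without DTT in separated lanes, with a duplicate gel for Coomassie staining. A recombinant signal alone will not qualify the procedure.

**Decision rules.** A 1C4 signal near 16–18 kDa after reduction, typically a doublet, will count as positive regardless of the non-reduced result. Fractions with stained bands of that size but no signal will be retained and checked with a polyclonal reagent. If that reagent binds, we will first suspect failed epitope recognition. Intensities relative to the recombinant will not be converted into amounts.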